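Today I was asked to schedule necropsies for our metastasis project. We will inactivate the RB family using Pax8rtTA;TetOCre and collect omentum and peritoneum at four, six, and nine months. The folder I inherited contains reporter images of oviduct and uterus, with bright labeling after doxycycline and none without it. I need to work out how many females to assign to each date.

A clean untreated oviduct does not rule out recombination elsewhere. This driver leaks in thymic epithelium, where RB family loss can cause fatal overgrowth within about two months, well before my first collection. My checks must cover where the mutation could do harm, so I will section never-treated reporter thymus and score the labeled fraction of keratin-positive cells. Reports of this leak are sparse, making our own check worthwhile. If I find labeling, I will pilot the cancer genotype on and off doxycycline, following breathing and thymus weight, before booking late necropsies.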